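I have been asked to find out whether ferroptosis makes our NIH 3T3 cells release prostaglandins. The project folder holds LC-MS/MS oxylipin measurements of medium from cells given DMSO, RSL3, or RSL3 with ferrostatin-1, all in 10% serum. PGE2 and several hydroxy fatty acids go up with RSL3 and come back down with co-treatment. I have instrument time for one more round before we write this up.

Healthy cells both make and consume oxylipins, and my treatments can change either process. Ferrostatin-1 can lower basal prostaglandin release, possibly because synthesis needs lipid peroxides. If RSL3 quadrupled PGE2 and ferrostatin-1 quartered it in any cell, co-treatment would match DMSO with the fourfold induction still intact. Above all, I need wells with the inhibitor alone.

First, I will run vehicle (V), RSL3 (I), ferrostatin-1 (F), both drugs (IF), and cell-free medium (M) together in independent replicates. I will match serum and incubation time and record cell numbers and death.

Second, I will compare F with V. Basal suppression is known in mouse fibroblasts, but I need its size in ours. If it is negligible, the ordinary reading of the rescue stands.

Third, I will run a two-way ANOVA on log concentrations, where the induction-by-inhibitor interaction compares I/V with IF/F. If IF/F is near one and clearly below I/V, the block goes beyond the basal effect. Similar ratios leave ferroptosis dependence unresolved. I will confirm that F exceeds the quantification limit and report absolute concentrations and confidence intervals.

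Fourth, I will call a lipid released only if I exceeds both V and M. Those hydroxy fatty acids could have come with the serum and simply gone unconsumed once the cells died.

Fifth, I will corroborate with erastin and with FSP1 overexpression, which gets its own uninduced baseline. I must measure the lipids, since Ptgs2 mRNA cannot establish release. Both rescues stop peroxidation and death together, so neither proves that death is required. Claiming specificity would also take other death pathways, triggered without TNF, which can itself raise PGE2.

Until then, I can write only that PGE2 rose with RSL3, that it stayed at untreated levels with co-treatment, and that basal suppression was not excluded.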